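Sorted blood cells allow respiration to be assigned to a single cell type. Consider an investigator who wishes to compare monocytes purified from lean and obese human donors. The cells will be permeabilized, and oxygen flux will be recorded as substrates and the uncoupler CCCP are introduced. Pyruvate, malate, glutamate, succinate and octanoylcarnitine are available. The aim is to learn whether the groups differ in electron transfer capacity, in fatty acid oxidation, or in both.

These questions are best assigned to separate chambers. A single run ending with every substrate present seems economical, but its last rate need not be its highest. In permeabilized human platelets and unsorted mononuclear cells, 0.5 mM octanoylcarnitine introduced after uncoupling may decrease flux and so understate capacity. The response of purified monocytes is less certain, but they come from that mononuclear fraction, and avoiding the addition sacrifices little.

The capacity chamber receives 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c. CCCP is titrated to its optimum, after which 10 mM glutamate and 10 mM succinate complete the run. The plateau is reported as capacity on these substrates.

The parallel chamber remains coupled. It receives 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c in succession. Fatty acid oxidation is the increase from the low-malate plateau to the plateau after cytochrome c. The investigator should accordingly collect enough monocytes to fill two chambers per donor.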